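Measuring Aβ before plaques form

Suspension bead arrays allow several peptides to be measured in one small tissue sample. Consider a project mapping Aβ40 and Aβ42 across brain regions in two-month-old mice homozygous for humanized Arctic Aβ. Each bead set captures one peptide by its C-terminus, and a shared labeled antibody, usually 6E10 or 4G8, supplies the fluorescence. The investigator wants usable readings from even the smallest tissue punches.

An epitope map appears to make the choice easy, because the Arctic mutation falls in the site recognized by 4G8 and leaves the 6E10 site intact. Yet a weakened antibody with low background can outperform an unaffected one. Antibodies also see different populations of molecules: 4G8 can bind N-terminally shortened Aβ that escapes 6E10. On the MSD platform, 4G8 appears to be the more sensitive option for young Arctic brain, although that ranking is sparsely supported and must be established afresh for beads.

The choice is therefore made with tissue, which synthetic peptide cannot fully imitate. Combine spare extracts, prepare a dilution series, and assay identical aliquots with each detector. Give the standards the same buffer composition, including any guanidine. For each peptide, find the last dilution that is quantifiable, linear and able to recover a spike. The detector that reaches further is preferred.

Accuracy is a separate matter. If an assay registers only half of each mutant peptide, both concentrations are halved while Aβ42/Aβ40 is preserved. Present the ratio with the concentrations, and use Arctic standards whenever absolute amounts matter.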